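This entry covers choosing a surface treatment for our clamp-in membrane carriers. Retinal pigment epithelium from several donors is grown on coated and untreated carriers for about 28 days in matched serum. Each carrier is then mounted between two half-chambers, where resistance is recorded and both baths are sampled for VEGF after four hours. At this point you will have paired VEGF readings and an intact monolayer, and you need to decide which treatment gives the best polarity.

1. Do not rank by these VEGF readings. Over four hours, polarized cells on coatings can show equal or apically biased values, making untreated carriers look best.
2. Stain fixed cross-sections for BEST1, because its basolateral enrichment shows polarity directly.
3. Divide each side's summed fluorescence by its signal area to allow for unequal areas, then divide basolateral by apical. Correct polarity gives values above one.
4. Rank by the mean across donors, treating gaps within donor variation as ties. Use VEGF only as support, since even longer collections may retain coating effects.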